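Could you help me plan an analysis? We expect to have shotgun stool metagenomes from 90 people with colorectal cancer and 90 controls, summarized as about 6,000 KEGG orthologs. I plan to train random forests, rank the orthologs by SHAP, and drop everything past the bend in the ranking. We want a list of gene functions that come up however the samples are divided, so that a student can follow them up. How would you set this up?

I would change the ranking to Gini importance. In gut cohorts like yours, cutting at the knee and requiring selection in every split leaves fewer features with SHAP than with Gini. With functional annotations, the SHAP list is often empty from round one. AUC is similar either way, so it won't alert you.

1. Make ten 80/20 train/test splits, each with 144 people for training and 36 for testing.
2. Fit 20 forests with different seeds in each training set, and average their `feature_importances_` in scikit-learn.
3. Sort the averages from highest to lowest and keep the orthologs above the knee.
4. Refit on each split's survivors and cut again, for up to five rounds. Save the lists and median test AUC each time. Expect the largest drop in round one and little change after round two.
5. Take the round with the best median AUC. Report the orthologs kept in all ten splits, in at least eight, and at least once.
6. Compare that AUC with the unpruned model's. For annotations, pruning should improve it.

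Results on this comparison differ between labs, so check it in your cohort. Calculate SHAP from the same first-round forests and count unanimous orthologs for each metric, both at its own knee and with equally long lists. Gini favors features with many distinct values, so make sure that this isn't all that sets its extra orthologs apart.

If only a handful survive, train a forest on just the orthologs dropped since round one. If its held-out AUC stays high, try an earlier round's list first.

A longer list doesn't prove that the markers are truer, and testing them is your student's job. Unless your check goes against Gini, give the student its unanimous list.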